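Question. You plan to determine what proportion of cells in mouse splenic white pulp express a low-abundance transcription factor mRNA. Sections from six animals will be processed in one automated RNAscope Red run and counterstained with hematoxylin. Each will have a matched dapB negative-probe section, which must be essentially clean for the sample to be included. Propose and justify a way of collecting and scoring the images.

Model answer. Nonspecific staining is the obvious concern with an amplified assay, but the requirement for clean dapB sections addresses it.

The remaining difficulty is that a scarce signal must be found in a space largely filled by another stain. When both are detected by the light they absorb, the heavier one can obscure the lighter, producing false negatives that no negative control exposes.

White pulp consists largely of close-set lymphocytes with dark nuclei and scant cytoplasm. Similar crowding in marrow hides red dots while leaving large, strong expressers visible. By extension, brightfield may underestimate the splenic proportion and make a common transcript seem restricted to a subset, although the extent must be measured.

Because this particular chromogen also emits fluorescence, I would record every field in brightfield and with a TRITC/Cy3 filter before declaring any cell negative. I would draw boundaries on the first image and count dots on the second, using thresholds passed by under 1% of identically imaged dapB cells. After confirming RNA preservation with a positive-control probe, I would report the fluorescence-based proportion, along with the share of those positives that brightfield missed.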